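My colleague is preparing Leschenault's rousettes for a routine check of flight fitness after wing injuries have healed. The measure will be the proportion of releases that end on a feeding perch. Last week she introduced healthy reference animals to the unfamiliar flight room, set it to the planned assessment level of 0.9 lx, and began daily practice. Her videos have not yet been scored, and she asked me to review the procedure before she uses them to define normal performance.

These scores could make healthy fliers look impaired, because a miss may mean that the bat never learned the destination. Egyptian fruit bats, which are close relatives, can struggle to learn a perch's position in near darkness yet reach it there after lit training.

I recommend restarting at roughly 28 lx. Once an animal scores 80% on two successive days, return to 0.9 lx with the perch untouched, and have it meet that standard again before assessment. The benefit cannot be assumed in her species, so she should first compare lit and dim starts in naive animals.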